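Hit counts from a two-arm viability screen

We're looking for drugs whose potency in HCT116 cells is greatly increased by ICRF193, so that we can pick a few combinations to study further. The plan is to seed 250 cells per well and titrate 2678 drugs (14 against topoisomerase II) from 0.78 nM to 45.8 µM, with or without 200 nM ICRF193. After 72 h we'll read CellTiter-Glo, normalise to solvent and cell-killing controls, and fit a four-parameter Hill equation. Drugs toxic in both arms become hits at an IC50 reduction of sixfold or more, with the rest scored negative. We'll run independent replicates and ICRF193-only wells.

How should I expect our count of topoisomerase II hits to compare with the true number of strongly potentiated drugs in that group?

The count depends on whether these drugs give measurable curves and whether your rule matches what you mean by strong potentiation. Established topoisomerase II poisons, such as etoposide and the anthracyclines, generally inhibit HCT116 cells at nanomolar to low micromolar concentrations over 72 h. Your titration covers that range, so they should be toxic in both arms and eligible for scoring. The ICRF193-only wells let you remove its own effect on viability before comparing IC50s.

The sixfold cutoff will score a genuine twofold or threefold potentiation as negative. That would matter if you wanted to claim that ICRF193 has no effect on the other drugs in the class. However, you are counting greatly increased potency in order to choose a few combinations, and a modestly potentiated drug doesn't belong in that count. Excluding it is the rule working as intended.

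Fitting error is also small relative to the threshold. A sixfold shift is about 0.78 log units, whereas a well-defined shift might be uncertain by roughly 0.1–0.2 log units. An unaffected drug is very unlikely to pass, and one potentiated fifteenfold is unlikely to fail. Only drugs close to sixfold could readily fall on either side, and your independent replicates will help identify them.

Expect your hit count to match, or come very close to, the true number of strongly potentiated drugs among the 14, give or take a borderline compound.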